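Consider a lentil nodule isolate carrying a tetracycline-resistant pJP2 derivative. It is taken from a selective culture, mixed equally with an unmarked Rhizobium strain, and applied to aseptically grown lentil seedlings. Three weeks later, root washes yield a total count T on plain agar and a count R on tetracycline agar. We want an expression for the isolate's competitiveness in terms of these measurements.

The usual calculation takes R/(T−R) as the strain ratio, which assumes that every descendant kept the plasmid. In some wild rhizobia many do not, even with RK2 par genes.

Let the true populations be A and B, and let a fraction r of A retain the plasmid. Then R = rA, while T−R = B + (1−r)A. Each plasmid-free cell is both removed from its own strain and added to the other. With A = B, the apparent index is r/(2−r), so half retention produces a false threefold disadvantage.

Two counts cannot determine three unknowns. To obtain r, grow the marked isolate alone on lentils for the same three weeks, plate nonselectively, and patch at least 100 colonies onto tetracycline. The fraction that grows is r. A broth value may not hold on roots.

If r is near 1, no correction is needed. Otherwise, measure A directly by typing the mixture's sensitive colonies with strain-specific PCR. Failing that, approximate A as R/r before subtracting. With p = A/T and corrected initial share p₀, the index is [p/(1−p)]/[p₀/(1−p₀)].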